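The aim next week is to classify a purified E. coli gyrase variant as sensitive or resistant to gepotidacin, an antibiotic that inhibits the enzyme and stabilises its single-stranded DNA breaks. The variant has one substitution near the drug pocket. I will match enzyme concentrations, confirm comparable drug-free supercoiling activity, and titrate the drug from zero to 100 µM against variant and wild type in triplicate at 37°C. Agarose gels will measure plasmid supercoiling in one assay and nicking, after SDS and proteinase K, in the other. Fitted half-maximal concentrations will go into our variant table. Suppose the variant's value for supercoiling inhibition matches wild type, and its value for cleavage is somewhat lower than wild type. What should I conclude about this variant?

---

Matching values for supercoiling inhibition suggest that gepotidacin still binds the variant and blocks catalysis about as well as it does wild type. A lower value for cleavage seems at first to add that the variant is, if anything, more sensitive. However, the drug harms cells both by stopping gyrase and by holding it on broken DNA, and the second effect depends on how many breaks accumulate.

A half-maximal concentration is measured against each enzyme's own plateau, so it discards that information. As an illustration, wild type might nick 30 percent of the plasmid with a midpoint of 1 µM, and the variant 5 percent with a midpoint of 0.5 µM. At 1 µM the yields would be 15 percent and about 3 percent, so the apparently more sensitive enzyme would cause far less damage. A substitution near the pocket could do this by preserving binding while shifting the bound enzyme towards resealed DNA. Normal drug-free supercoiling would not exclude it.

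Other explanations are less troubling. Unequal amounts of active enzyme could shift the curves, but matched concentrations and activities largely cover that. Scoring linear DNA would miss most of this drug's effect, but the assay measures nicking, and SDS with proteinase K exposes the trapped breaks. A modest difference between triplicate fits may be noise, which would leave the question of plateau height untouched.

The two values alone therefore do not justify classifying the variant as sensitive, let alone hypersensitive. Hidden resistance through reduced cleavage is a real possibility, although its likelihood cannot be judged from midpoints. From the same gels, calculate nicked DNA as a fraction of total plasmid, subtract each enzyme's drug-free background, and enter the maximum beside each midpoint. A comparable or higher plateau would support calling the enzyme sensitive with good confidence. A clearly lower one should be recorded as resistance to cleavage stabilisation with catalytic inhibition retained, leaving cellular susceptibility undetermined.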